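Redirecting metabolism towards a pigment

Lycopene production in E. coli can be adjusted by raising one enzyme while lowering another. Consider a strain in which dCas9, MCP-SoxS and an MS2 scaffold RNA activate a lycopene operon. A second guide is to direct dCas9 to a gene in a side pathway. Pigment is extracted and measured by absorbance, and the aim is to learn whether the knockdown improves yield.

Build the knockdown guide on the same MS2 scaffold as the activator, and target it downstream of the side pathway's promoter. There it represses even though it recruits SoxS. A conventional sgRNA appears to monopolise the shared dCas9, which can shut down operon activation and make a useful knockdown look harmful. Because this effect varies among laboratories, measure pigment with each guide, both and neither, and verify the knockdown directly. Include a second guide lacking a target. If inducing it reduces pigment, suspect competition and lower its expression.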